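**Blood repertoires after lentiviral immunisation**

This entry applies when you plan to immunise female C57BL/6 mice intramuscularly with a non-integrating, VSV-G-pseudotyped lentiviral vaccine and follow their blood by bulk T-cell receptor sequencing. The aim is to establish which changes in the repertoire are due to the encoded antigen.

1. Sequence an empty-vector group matched for production, dose, route and schedule. This is the essential step, because a first dose lowers diversity about tenfold even without antigen. ELISPOT can show that an antigen response exists, but cannot replace this group.
2. Bleed before dosing and about twelve days after each injection. Equalise RNA input and downsample to equal depth, because sampling affects measured diversity.
3. Compute D = exp(−Σ p ln p) from clonotype frequencies p, and compare per-mouse log10(D_after/D_before) between groups. Similar declines are expected and do not indicate failure.
4. Total the clonotype frequencies exceeding 1%, since this share is roughly fourfold greater with vaccine after priming. Assess the difference against variation between animals.
5. Examine β-chain V and J segments singly for biases recurring only with vaccine. Individual J segments separate the groups, whereas overall clustering and α-chain segments cannot be relied on.
6. Where an epitope is known, sequence peptide–MHC multimer-sorted cells to link biases to it, expecting only some to reappear.
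7. Report as antigen effects only those changes that go beyond the empty-vector group.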